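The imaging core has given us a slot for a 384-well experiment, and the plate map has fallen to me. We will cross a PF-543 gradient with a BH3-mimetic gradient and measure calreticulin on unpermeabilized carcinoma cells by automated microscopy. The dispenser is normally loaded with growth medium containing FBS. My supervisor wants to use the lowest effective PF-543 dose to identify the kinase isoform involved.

What goes into the dispenser matters more than how finely I space the doses. Ordinary FBS would put sphingosine-1-phosphate (S1P) into every well, possibly bypassing blocked SphK1. Even a precise micromolar threshold would then fail to show that SphK2 must be inhibited.

After 24 hours in complete medium, I will rinse and run duplicate matrices in 5% delipidated and 5% ordinary FBS, preferably from one lot. Both gradients will include zero. The PF-543 axis needs extra replicates at 100 nM, while 5 µM is merely a nonselective reference. I will center the delipidated stimulus axis on 0.25 µM ABT-263 plus 0.125 µM AZD-5991 and image after 20–24 hours.

Using submaximal rows in each medium, I will divide combination intensity by stimulus-only intensity. Nanomolar enhancement after delipidation would support SphK1 inhibition sufficing under those conditions.

Support for S1P masking is thin, and stripping serum may also alter free drug levels. I will reserve wells to see whether albumin-bound S1P, matched to our ordinary medium's measured level, suppresses the effect.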